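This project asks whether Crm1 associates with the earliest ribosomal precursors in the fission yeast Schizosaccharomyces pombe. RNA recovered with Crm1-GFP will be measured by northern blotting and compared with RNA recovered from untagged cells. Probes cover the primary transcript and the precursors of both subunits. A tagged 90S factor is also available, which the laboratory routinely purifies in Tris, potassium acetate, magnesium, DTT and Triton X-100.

Buffer suitability will be settled before any early precursor is scored. In budding yeast, the routine formulation can lose all pre-ribosomes from Crm1 while preserving their association with assembly factors. Success with our 90S bait therefore cannot validate it.

Each extract will be divided. One portion will be bound and washed in the routine buffer. The other will use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative. Both will contain protease and RNase inhibitors, and neither will receive Ran. We will compare whole recipes because the decisive ingredient is unknown, and the limited budding yeast evidence may not transfer.

A fifth of each bead sample will verify bait capture. A condition will qualify only if Crm1 enriches pre-40S and pre-60S RNAs over untagged cells. Otherwise, a missing primary transcript will be recorded as uninformative. The 90S bait will test stage specificity in the same buffer. Recovery in EDTA will be reported as association, without claiming intact particles.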